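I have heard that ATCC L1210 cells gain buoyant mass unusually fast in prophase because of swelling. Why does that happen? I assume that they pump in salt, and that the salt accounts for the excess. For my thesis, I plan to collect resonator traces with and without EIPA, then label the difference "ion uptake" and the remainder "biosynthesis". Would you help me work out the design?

The effect is established. Accumulation around prophase peaks about 15% above the late G2 maximum, and swelling contributes. EIPA removes that excess without changing protein synthesis, which is itself higher in prophase. Ions taken up during swelling may supply the mass, but that explanation is unproven, and subtracting traces cannot identify the material.

Your second label also claims too much. Since translation remains elevated after the excess has gone, the remainder could underestimate biosynthesis.

Keep your two conditions, and add a translation measurement to each. Apply 10 µM EIPA 1–4 hours ahead of mitosis, maintain it, and weigh at roughly one-minute intervals. Establish from density or volume that swelling is suppressed, and check that G2 growth is intact. Align traces on an entry marker that does not depend on swelling, then compare peak rates. In cycling cultures without mitotic arrest, use 10-minute O-propargyl-puromycin pulses to confirm that the drug preserves prophase translation, normalised to G2.

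In the thesis, label the difference "EIPA-sensitive mass accumulation", label the remainder "accumulation in EIPA", and give translation its own graph.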